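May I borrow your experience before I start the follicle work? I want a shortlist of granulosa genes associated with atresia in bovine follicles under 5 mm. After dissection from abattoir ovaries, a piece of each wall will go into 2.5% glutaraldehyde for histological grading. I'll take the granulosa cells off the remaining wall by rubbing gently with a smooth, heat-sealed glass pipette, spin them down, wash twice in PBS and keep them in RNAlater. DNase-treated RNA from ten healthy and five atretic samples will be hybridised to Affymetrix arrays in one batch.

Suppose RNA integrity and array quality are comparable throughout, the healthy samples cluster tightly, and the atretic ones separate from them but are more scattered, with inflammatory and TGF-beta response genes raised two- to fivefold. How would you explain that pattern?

The first consideration is which cells supplied the RNA. Rubbing could dislodge theca, whose fibroblasts, vessels and leukocytes express inflammatory and TGF-beta response genes. However, granulosa cells lie inside the follicular basal lamina and detach readily, especially during atresia, whereas theca is held in a collagenous matrix. To explain the pattern, a smooth pipette would have to release appreciable theca preferentially from atretic walls. Trace carryover could affect a few strongly thecal transcripts, but is unlikely to generate a broad response. Near-background CYP17A1, with low INSL3 and VWF, on the same arrays would confirm this.

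A separate consideration is that small bovine follicles undergo two forms of atresia. Antral atresia begins with cell death beside the antrum, while basal atresia begins beside the basal lamina and can admit macrophages. Even a few macrophages could raise leukocyte-specific transcripts severalfold, although they would explain changes in widely expressed genes less easily. This affects the attribution of individual candidates more than the overall interpretation.

The likeliest explanation is therefore a real atresia-associated response in the granulosa layer, involving stress signalling, clearance of dying cells and remodelling. Healthy follicles cluster because they share a similar state, while atretic follicles scatter because they are caught at different stages, and possibly in different forms, of regression. Comparable RNA and array quality argues against degradation as the cause. The shortlist can proceed, favouring genes altered across all five atretic samples, comparing the scatter with histological grade, and localising any leukocyte-typical candidates before assigning them to granulosa cells.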